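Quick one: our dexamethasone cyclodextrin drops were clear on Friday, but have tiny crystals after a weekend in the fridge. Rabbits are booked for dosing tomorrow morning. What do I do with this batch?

Don't dose it as it is. If you can, make a fresh batch today, sterile filter it and keep it at room temperature, protected from light. Most likely the dexamethasone was near its solubility limit and crystallized in the cold, which lowers the dissolved dose and makes delivery uneven. If you used native beta-cyclodextrin, the crystals could also be the cyclodextrin or its complex.

If remaking is impractical, this batch is probably recoverable. Warm the sealed container to 37 to 40 °C for 30 to 60 minutes with swirling or brief sonication, then let it stand at room temperature for a few hours. Inspect it under a bright light against a dark background, since any surviving crystals will seed more. Once it is fully clear, pass it through a 0.22 µm low-binding filter into sterile containers. Don't filter while crystals remain, as you may be removing drug.

Check the pH and assay the filtrate by HPLC, or by UV at about 242 nm against diluted vehicle. I'd use it if it meets your specification, typically 90 to 110% of target, and is still clear tomorrow morning. Set aside an aliquot so you can check a drop under the microscope before dosing, and give the vehicle control the same treatment.

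If it won't clear, or crystals return overnight, it is probably oversaturated at room temperature too, especially if you originally used heat to dissolve it. That calls for more hydroxypropyl cyclodextrin or less drug, so prepare that backup today if your protocol allows it. Otherwise, move the dosing. Discard the batch if you see haze or wisps suggesting microbial growth.

For future batches, measure solubility in the complete vehicle at your coldest storage temperature and formulate at no more than about 80% of that.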